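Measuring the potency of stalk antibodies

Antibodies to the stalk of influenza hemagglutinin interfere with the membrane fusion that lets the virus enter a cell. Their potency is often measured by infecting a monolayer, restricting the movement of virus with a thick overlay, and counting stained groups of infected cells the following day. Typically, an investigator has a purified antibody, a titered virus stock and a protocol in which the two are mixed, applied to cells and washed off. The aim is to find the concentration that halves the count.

An EC50 taken straight from that protocol may make a strong antibody look mediocre, often by something like a factor of ten. Each focus is the product of entry followed by spread, and antibody that has been washed off has little chance to affect the second stage. Yet a stalk antibody can owe most of its potency to that stage, perhaps because the stalk is easier to reach on infected cells than on virions. The essential measure is therefore to keep antibody in the overlay. Once it is there, preincubation may add almost nothing.

1. Inoculate confluent MDCK-SIAT1 cells in 24-well plates with enough virus to give 30 to 60 foci per well. Allow one hour at 37°C.
2. Remove the inoculum and add 0.5% Avicel carrying the full final antibody concentration. Spread about eight threefold dilutions around the EC50 expected under continuous exposure, and include untreated wells.
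3. Fix after 16 to 20 hours and stain for nucleoprotein.
4. Score only groups of at least five infected cells, having chosen this cutoff in advance. Counting lone cells would hide the inhibition of spread.
5. Compute 100 × (1 − treated foci / untreated foci), and fit this percentage against log concentration to find the EC50.

The evidence for omitting preincubation is slim, and the mechanism is inferred, so validate it for each antibody, subtype and cell line. Run continuous, overlay-only and washout exposures together, at least in triplicate, taking the washout series up to about 100 times the usual EC50. Divide each EC50 by the continuous value. An overlay-only ratio indistinguishable from one justifies the omission, while a high washout ratio shows that antibody is needed during replication.

Always report when antibody was present and how a focus was defined. The simplification should not be assumed for attachment-blocking antibodies, single-cycle assays or single-cell counts. Questions about entry itself call for preincubation and a single-cycle readout.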